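An assay that can't tell a member from a neighbour counts both. That links today's two readings. In one, bacteria engulfed by immune cells are counted after gentamicin kills those outside. With too little drug, outside survivors join the tally and can swamp it.

In the other, stray carotenoid clings to purified photosynthetic complexes in unequal amounts, imitating a mutation's effect on their own pigments. Only differences that outlast a further gentle separation are credible.

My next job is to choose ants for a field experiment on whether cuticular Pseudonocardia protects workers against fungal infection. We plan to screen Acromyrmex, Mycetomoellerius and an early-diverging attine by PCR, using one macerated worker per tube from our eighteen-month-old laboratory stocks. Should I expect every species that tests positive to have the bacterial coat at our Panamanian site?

This screen also pools things that I need kept apart. Gut bacteria correspond to the gentamicin survivors, counted in the wrong compartment. Laboratory acquisitions correspond to the extra carotenoid, except that they actually grow there, so repurifying won't help. I expect too many candidates, and could waste a season on uncoated ants.

Acromyrmex holds its native strains for years, but captive Mycetomoellerius can carry cuticular Pseudonocardia absent in the wild. Early-diverging attines can test positive even when freshly caught, through very similar gut populations. I'll therefore preserve newly emerged workers and foragers at several nests per species, test propleural plates apart from guts, and choose only species with consistently positive plates.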